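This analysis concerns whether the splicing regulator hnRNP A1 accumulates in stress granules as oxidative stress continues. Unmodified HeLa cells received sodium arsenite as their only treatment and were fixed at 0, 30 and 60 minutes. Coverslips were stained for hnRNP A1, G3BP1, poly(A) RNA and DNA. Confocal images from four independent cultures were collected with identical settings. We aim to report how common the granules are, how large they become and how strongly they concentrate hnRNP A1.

G3BP1 and poly(A) staining can mislead when a drug or knockdown is used to disrupt transcription, splicing or mRNA export. Some such treatments produce lookalike puncta that lack eIF3b, eIF4B and RPS6, and suppression of true granules goes unseen without a stress challenge. Here the splicing regulator is only being stained. The sole treatment is arsenite, the standard inducer of canonical stress granules. We will therefore score the puncta as stress granules using the existing images.

1. File names will be coded before analysis. Fields that are out of focus, mitotic cells and cells cut by the image border will be excluded.
2. Nuclei will be outlined from the DNA channel and cytoplasm from the diffuse G3BP1 signal. Background will be subtracted from each channel.
3. Granules will be defined as cytoplasmic G3BP1 objects enriched in poly(A) RNA, with size and intensity thresholds held constant across times. The hnRNP A1 channel will play no part in detection, so that the outcome cannot influence which objects are selected.
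4. A cell with at least three granules will count as positive. We will calculate the percentage of positive cells per culture and time, and record the area of every granule.
5. For each positive cell, enrichment will equal mean hnRNP A1 intensity inside granules divided by mean intensity in the remaining cytoplasm. Pixels bordering the nucleus will be omitted because its bright signal could inflate the ratio. Cells without granules will have no enrichment value.
6. Percentages will be compared across all three times with culture as the replicate. Area and log enrichment will be compared between 30 and 60 minutes in mixed models, with cells nested within cultures and, for area, granules nested within cells.
7. Figures will show each culture's values, together with the estimated differences and their 95% confidence intervals.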